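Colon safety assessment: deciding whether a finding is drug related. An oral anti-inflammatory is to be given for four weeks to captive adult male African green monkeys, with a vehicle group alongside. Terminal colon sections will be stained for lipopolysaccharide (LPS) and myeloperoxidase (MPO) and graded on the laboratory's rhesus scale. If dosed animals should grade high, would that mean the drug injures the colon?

Possible problem: The grade may reflect normal background. There is a captive population of male green monkeys whose uninfected colons match some chronically SIV-infected rhesus on both stains, although their epithelium is largely intact and their axillary nodes barely stain. A rhesus scale could therefore blame a harmless drug.

What to check: Start with the vehicle group, stained in the same run and read blind. Average the percent positive area of lamina propria over 9–12 random fields per animal at 200×, and compare dosed with vehicle animals. Next, measure the percentage of epithelial length lacking claudin-3 in 3–4 stitched composites at 100×. Finally, stain colon and axillary node for LPS-core and E. coli. These checks describe structure and spread, so make no permeability claim from them.

Action: Consider any rise over vehicle, extra breaks and spread to the node jointly, since injury need not produce all three. If dosed animals resemble controls throughout, record the heavy staining as background and report no histological evidence of drug-related barrier damage.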